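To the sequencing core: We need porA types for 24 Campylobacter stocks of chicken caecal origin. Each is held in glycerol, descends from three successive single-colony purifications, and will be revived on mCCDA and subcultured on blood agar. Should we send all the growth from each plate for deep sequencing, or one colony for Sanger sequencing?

Reply: Gut-derived PCR inhibitors are no concern, because your DNA will come from fresh subcultures.

One colony does leave most of the plate unexamined, and that distorts a result whenever the material left behind differs from the material kept. Serum extracts, for instance, probably lose protein-bound metabolites with the discarded protein pellet. On plates spread directly with caecal contents, even dozens of matching picks can miss an abundant Campylobacter type growing beside them.

That requires a mixture to select from, however. Your stocks have been purified to clones, so the colony you take and those you leave share a type. Choose Sanger sequencing. Take one well-separated colony per stock, amplify the porA short variable region, and send us the cleaned products.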